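Can a stain overlook precisely the cells you care about? In mice with fluorescently tagged synuclein, protein deposits are customarily confirmed by staining for a phosphate group. For unknown reasons, a few deposits lack it, and these often sit in dying cells. Insist on the stain and you undercount death, because being damaged goes together with being missed.

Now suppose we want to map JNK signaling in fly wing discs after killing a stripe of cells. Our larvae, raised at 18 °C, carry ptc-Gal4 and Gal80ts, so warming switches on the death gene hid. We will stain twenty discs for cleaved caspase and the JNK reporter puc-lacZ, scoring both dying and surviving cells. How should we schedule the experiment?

Again we are asking cells to show a label while they die. If the worst affected lose it, whatever we measure will seem to belong to the healthier ones. Our reporter corresponds to the phosphate stain, and it does fade late in apoptosis, probably through the death process itself. Warm for 16 hours, allow recovery, and you would wrongly conclude that only survivors activate JNK.

The mouse deposits can still be counted by their shape, but shape cannot tell us about signaling, so we have to arrive before the label goes. We can also arrive too soon, since this reporter happens to trail caspase by hours and has barely risen at the end of a short pulse. So give 6 hours at 30 °C, then 6 hours at 18 °C, and dissect. That schedule reveals puc-lacZ in dying and surviving cells alike.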